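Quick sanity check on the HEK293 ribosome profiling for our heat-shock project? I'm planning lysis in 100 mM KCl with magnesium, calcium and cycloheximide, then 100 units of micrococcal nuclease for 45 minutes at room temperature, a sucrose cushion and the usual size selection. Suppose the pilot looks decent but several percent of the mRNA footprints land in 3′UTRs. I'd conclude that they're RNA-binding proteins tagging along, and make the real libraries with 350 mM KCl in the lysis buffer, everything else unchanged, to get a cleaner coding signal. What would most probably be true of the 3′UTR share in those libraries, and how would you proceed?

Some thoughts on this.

Your reasoning needs the extra salt to remove bound proteins while leaving footprint generation unchanged. The first part is plausible, since 350 mM KCl weakens many protein contacts with RNA. Elongating ribosomes generally tolerate that concentration with adequate magnesium, so I am not very worried about losing them wholesale. Heat shock could produce some real ribosome occupancy beyond stop codons, but the pilot does not establish that, or establish that binding proteins are responsible.

The second part bothers me more, because your lysis buffer is also your digestion buffer. Micrococcal nuclease is sensitive to ionic strength, and I would expect the same 100 units to cut substantially less in 350 mM KCl. Having calcium present does not guarantee equivalent activity. The enzyme also favors A and U, so a weaker digest can change which fragments survive and which reach footprint length.

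The cushion should already exclude most small, free protein complexes. With incomplete digestion, however, more 3′UTR material can pellet in larger complexes or remain associated with ribosomes, while more coding footprints stay in disomes or retain long overhangs. Size selection would discard those long coding fragments and keep any background of the right length. You could therefore cut out a convincing band and obtain a worse library. Since micrococcal nuclease gives weak triplet periodicity anyway, the deterioration might be hard to diagnose and could be mistaken for heat-shock biology.

I expect the 3′UTR share to stay substantial and more likely rise than fall, though not every lab sees a higher share at high salt. I am fairly confident about the weaker digestion, and less so about the size of its effect on the reads. Keep lysis and digestion at 100 mM KCl and quantify coding regions as usual. If you still want a salt wash, stop the nuclease with EGTA first and put the 350 mM KCl in the cushion, comparing both cushions on one split digest before committing the real samples.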